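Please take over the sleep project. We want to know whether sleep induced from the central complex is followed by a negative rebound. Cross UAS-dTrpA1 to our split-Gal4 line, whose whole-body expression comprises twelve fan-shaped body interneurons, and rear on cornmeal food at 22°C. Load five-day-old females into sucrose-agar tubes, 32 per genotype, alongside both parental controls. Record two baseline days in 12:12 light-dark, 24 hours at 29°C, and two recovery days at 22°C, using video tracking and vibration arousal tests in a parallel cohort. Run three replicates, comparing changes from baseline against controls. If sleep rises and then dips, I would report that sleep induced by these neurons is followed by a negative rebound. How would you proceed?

Let's follow a female through the week. She develops and spends her baseline days at 22°C, where dTrpA1 should be largely closed, so chronic activation is unlikely to have reshaped her sleep. Then she warms to 29°C, which itself redistributes sleep between day and night and can leave an aftereffect on cooling. Both parental controls experience the same shifts, however, so comparing changes from baseline should separate the response to heat from the response to activation.

When she stops moving, is she asleep? A driver that also labelled ventral nerve cord or peripheral neurons could immobilise her or induce sleep from elsewhere, but expression across the whole body is confined to twelve fan-shaped body cells. Video catches small movements that beam crossings miss, and vibration tests whether she is harder to wake yet still rousable. Because those tests use a parallel cohort, we aren't disturbing the flies whose recovery we measure.

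Could she sleep through meals and then stay awake from hunger? That is possible, but sucrose and water remain within reach, and induced sleep is usually interrupted by waking bouts. The video would also show whether extra waking is concentrated at the food. Hunger would matter more if we claimed that a particular sleep homeostat had been discharged, whereas the proposed statement only says that a dip follows induced sleep. The same applies to the neurons being temporarily less active after a day of stimulation.

Finally, she cools at the same clock time at which she warmed, and the channels should close promptly. The light cycle keeps her entrained, while two full recovery days help distinguish lost sleep from sleep moved to another hour.

I would go ahead as planned. If sleep rises and then dips relative to both parental controls, and the arousal tests support real sleep, I am fairly confident that your wording carries little risk of misleading.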